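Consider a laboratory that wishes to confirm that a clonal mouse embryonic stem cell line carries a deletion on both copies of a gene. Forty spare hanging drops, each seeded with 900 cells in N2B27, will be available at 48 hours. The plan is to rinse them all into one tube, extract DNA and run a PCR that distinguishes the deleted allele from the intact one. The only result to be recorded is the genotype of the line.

A hasty description of this sample as "forty aggregates of 900 cells" would be wrong, but the genotype would be unaffected. Mouse embryonic stem cells form several unequal aggregates in an N2B27 drop, in contrast to the single one formed with serum and LIF. This matters whenever a result depends on aggregate number or size, and such work is best started in round-bottomed 96-well plates, which give one per well.

Here, all the material is lysed together to answer a question about the line. The cells carry the same alleles however they were grouped, so there is no reason to count aggregates or change the vessel. The standard procedure applies.

1. Rinse the drops into one tube with phosphate-buffered saline. Pellet the material at about 300 × g for five minutes and remove the liquid carefully, as the pellet will be small.

2. Digest the pellet in lysis buffer with proteinase K until no clumps remain. Purify the DNA by a method suited to small samples, and elute it in a small volume.

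3. Measure the DNA concentration and add the amount of template that the assay specifies. This sets the input without any reference to aggregate number.

4. Run the PCR alongside wild-type DNA, DNA known to carry the deletion and a reaction without template. These controls show that both alleles can be detected and that the reagents are clean.

5. Separate the products on an agarose gel beside a size ladder, and confirm that the controls behave as expected.

6. Read the sample against the controls. A deletion product with no intact-allele product supports loss from both copies, while the presence of both products indicates that an intact copy remains.

The laboratory should pool the forty drops as intended and report the genotype in the usual way.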